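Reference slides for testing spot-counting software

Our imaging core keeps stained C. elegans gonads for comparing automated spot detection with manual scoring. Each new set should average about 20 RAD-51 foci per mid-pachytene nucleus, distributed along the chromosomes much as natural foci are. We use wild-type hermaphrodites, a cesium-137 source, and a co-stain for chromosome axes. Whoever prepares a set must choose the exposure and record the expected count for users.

A dose hastily calculated from 2 to 2.3 breaks per nucleus per Gy would leave these slides too sparse. It comes to 9 or 10 Gy, which gives around 12 foci, because induced foci number only about a third of predicted breaks.

1. Estimate the dose in Gy as (target foci − 5) / 0.7. This step matters most, since the formula reflects visible foci, including endogenous ones. For 20 foci, start near 21 Gy. Do not rely on it far outside 10 to 30 Gy.

2. Run a pilot at 0, 10, 20, 30 and 45 Gy. The formula has a single laboratory behind it and mixed support elsewhere, so test it over a range that allows for a weaker response.

3. Expose animals 22 to 24 hours after L4 and fix them one hour later, because counts depend on timing. Score six or more gonads per dose over two biological replicates to capture variation.

4. Score mid-pachytene only, since premeiotic and late pachytene nuclei carry fewer foci. Omit apoptotic nuclei near the mid-to-late pachytene transition, whose heavy staining would distort the mean.

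5. Count manually in deconvolved three-dimensional stacks taken at 0.2 micrometer steps. Divide the length of any merged track by the mean diameter of one focus so that crowded foci are not missed.

6. Interpolate the dose from these counts and confirm it on an independent batch. Do not reject slides merely for falling below the predicted break number, as well-stained slides do that too.

7. Trace the axes and split each into thirds. Expect about 80% of foci in the outer two, against 67% for an even spread. Prefer 30 Gy or less, because the bias is essentially gone at 60 Gy.

8. Label the set in foci per nucleus, since the true break number is unknown. Recalibrate whenever the strain, tag, recovery time or imaging method changes.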